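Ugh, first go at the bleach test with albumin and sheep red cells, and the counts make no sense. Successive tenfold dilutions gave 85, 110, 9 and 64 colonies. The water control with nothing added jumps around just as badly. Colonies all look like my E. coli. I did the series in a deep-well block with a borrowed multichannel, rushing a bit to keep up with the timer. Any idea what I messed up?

This looks like a dilution error, since the water control is just as erratic. That points away from the bleach, albumin and red cells.

Poor mixing is likeliest. Deep wells barely mix with a couple of small, hurried strokes, so each transfer picks up an unpredictable number of cells. Transfer 100 µL into 900 µL and mix ten times with at least 500 µL. If the multichannel is too small, use 20 into 180 µL in an ordinary plate and mix with 100 to 150 µL.

Next is carryover, if you kept the same tips down the series. Change them at every step, including between dilutions when plating.

The borrowed pipette could also be sealing badly or set wrongly. Draw up water and check for equal levels and no drips, then weigh a few deliveries. Each 100 µL should weigh 100 mg.

Before repeating, dilute just the control culture, unhurried, in both the block and vortexed tubes with a trusted pipette. If both fall tenfold, it was technique. If only the tubes do, use those. If neither does, check your plating and vortex the starting suspension well.

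Discard this run's counts, and next time prefill the wells and stagger the starts. Only the bleach contact needs the timer, so once a sample is in a validated neutralizer you can dilute calmly.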